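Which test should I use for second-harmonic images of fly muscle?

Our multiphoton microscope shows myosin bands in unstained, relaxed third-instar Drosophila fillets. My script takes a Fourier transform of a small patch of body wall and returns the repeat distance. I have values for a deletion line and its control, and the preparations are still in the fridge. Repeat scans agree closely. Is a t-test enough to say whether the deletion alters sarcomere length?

First go back for overview images. Your patches omit fibre length, and bigger third instars tend to have longer fibres and longer sarcomeres. However precise the optics, a t-test could simply detect unequal growth.

Rescan one named muscle, say VL3, in consistently pinned preparations, recording both the repeat and the distance between attachments. Labs disagree about the size relationship, so plot those two quantities within each genotype on a pilot subset.

Then commit to a shared fibre-length range, such as 400–500 µm, moved to suit your overlap. Test one mean per larva from qualifying fibres, stating how many you dropped. Check that fibre lengths now balance, and fit `sarcomere_length ~ genotype + fibre_length + batch`, also testing for unequal slopes. Poor overlap calls for new larvae. Should the deletion itself shorten fibres, show the unrestricted comparison too, and compare larval weights.

Finally, replace any TM6B controls, because Tubby shortens sarcomeres. Measure crawling as well, since muscles that contract less can develop longer ones.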